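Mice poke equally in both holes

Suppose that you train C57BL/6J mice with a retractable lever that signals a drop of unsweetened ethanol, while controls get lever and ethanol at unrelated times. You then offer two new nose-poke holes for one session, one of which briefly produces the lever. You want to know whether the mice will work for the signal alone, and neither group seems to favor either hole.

One session is too little to rule this out. In male Long-Evans rats, an ethanol cue can fail the first test even after brief habituation to the holes. Preference appears only on some later days, and only in sign-trackers, the animals that engage the lever in training.

Laboratories get differing results, so use the rat schedule as a starting point for mice. Check it by plotting active minus inactive pokes by day and group, with confidence intervals and sign-trackers shown separately. Correct your planned group comparisons for multiple testing. Complete about four daily ethanol-free sessions before judging the cue.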